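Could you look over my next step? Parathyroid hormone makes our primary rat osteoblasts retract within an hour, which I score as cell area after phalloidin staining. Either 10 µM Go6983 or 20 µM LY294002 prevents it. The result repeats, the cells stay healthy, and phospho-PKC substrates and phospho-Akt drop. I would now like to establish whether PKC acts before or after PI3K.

Leave both kinases unassigned for now. Both drugs reportedly affect L-type calcium channels, so one shared off-target could stop retraction while passing all your controls. Titrate chemically unrelated inhibitors, using a PKC pseudosubstrate peptide and wortmannin (up to 1 µM, replenished), and confirm kinase suppression. Separately titrate nifedipine and diltiazem. Try PMA and forskolin without hormone to test sufficiency. If retraction survives verified kinase inhibition, the original hit was probably off-target. If both channel blockers prevent it, confirm by channel knockdown and calcium measurements. Order only those kinases that independent perturbations support.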